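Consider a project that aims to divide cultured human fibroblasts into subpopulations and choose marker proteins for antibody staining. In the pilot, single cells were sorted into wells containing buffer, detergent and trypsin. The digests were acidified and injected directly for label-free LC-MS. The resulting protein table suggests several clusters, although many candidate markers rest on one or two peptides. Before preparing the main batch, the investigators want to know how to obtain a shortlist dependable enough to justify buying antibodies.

A marker shortlist can include only what the digest makes visible. With no reducing agent, cysteines can stay in disulfides or oxidize, and their peptides go unidentified. Proteins with few other detectable peptides may drop out, and clustering cannot restore them.

The remedy is to include dithiothreitol (DTT) in the master mix and omit only alkylation, which would add handling and side reactions. DTT keeps thiols free during digestion, and acid suppresses reoxidation afterward. The gain may approach a fifth more precursors and a tenth more proteins.

The following amounts are conventional starting points.

1. Make fresh mix containing 1 mM DTT, 100 mM TEAB at pH 8.5, 3 ng/µL trypsin, 1.5 ng/µL Lys-C and 0.01% dodecyl maltoside. Pairing the proteases reduces missed cleavages, and this little detergent can suffice.
2. Sort each cell into 1 µL.
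3. Digest for two hours at 50 °C, preventing evaporation.
4. Promptly add 3 µL of 0.5% TFA to reach about pH 2. Keep the plate cold and inject from the wells.
5. Search with cysteine unmodified. Fixed carbamidomethylation must be off, or the recovered peptides will stay hidden.

Results differ among laboratories, so confirm the benefit before the main batch. Prepare size-matched cells on one plate with 0, 0.5, 1 and 2 mM DTT, randomize injections, and search without match-between-runs or multi-cell references. Adopt the lowest concentration at which cysteine-containing precursors plateau without fewer total identifications or more missed cleavages. If none appear, inspect the search settings and then DTT freshness. If they fade along the queue, examine pH and waiting time.

Long-term storage stability is not established. Alkylate any digest that will return to neutral or basic pH, and leave out DTT if native disulfides are the subject.

With the preparation settled, process the main batch uniformly, repeat the clustering, and favor markers supported by several peptides.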